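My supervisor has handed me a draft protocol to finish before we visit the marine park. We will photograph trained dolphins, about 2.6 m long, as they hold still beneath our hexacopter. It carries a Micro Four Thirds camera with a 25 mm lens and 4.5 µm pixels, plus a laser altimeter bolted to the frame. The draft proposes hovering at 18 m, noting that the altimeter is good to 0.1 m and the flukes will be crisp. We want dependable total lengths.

That 0.1 m comes from a datasheet, and our laser will be tilting with the frame over water. Its effective error could be 0.3–0.4 m, which at 18 m puts about 2% scatter into length however crisp the flukes are. I will propose 45 m, expecting roughly half the scatter and similar mean accuracy.

Support for those figures is slim, so I will first photograph a measured float in separate hovers from 18 to 50 m, with the lens calibrated, tilt corrected and log spikes smoothed. For each height H, I need the mean relative error and its standard deviation, CV. Marking frames repeatedly gives the pixel error k.

I can then fit CV² = (s/H)² + (kpH/(fL))² + c² for effective height error s and height-independent variation c, entering pixel pitch p, focal length f and length L in metres. The best height is √(Lfs/(kp)), about 50 m if s is 0.35 m and k is 2. Provided our permit allows it, I will check bias, spread and landmarks there on new flights.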